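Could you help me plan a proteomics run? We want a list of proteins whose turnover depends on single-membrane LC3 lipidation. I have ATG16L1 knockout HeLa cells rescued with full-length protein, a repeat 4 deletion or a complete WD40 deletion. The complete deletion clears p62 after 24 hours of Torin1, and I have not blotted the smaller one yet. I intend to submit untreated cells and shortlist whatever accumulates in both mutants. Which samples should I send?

Taking the overlap between two mutants usually adds confidence, but here both could accumulate canonical autophagy substrates. A single-repeat deletion is the more severe: it essentially eliminates lipidation and can prevent FIP200 binding with the site still present. Complete deletion can slow induction by hours and leave basal degradation near knockout levels, which your late p62 blot would miss.

First, make a stable K490A line, match expression across the rescues, and confirm that full-length cells behave like parental cells.

Next, test resting turnover, since you will submit untreated cells. Give azidohomoalanine for 18 hours, chase for two, and measure what remains 12 hours later. More label means less degradation. Compare lines directly, as normalizing each to itself erases the defect.

Then measure Torin1 flux at 0, 1, 3, 6, 12 and 24 hours, subtracting normalized LC3-II without bafilomycin from that with it. Findings on complete deletion differ among labs, so you need your own measurements.

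If K490A passes both checks, send it with full-length and knockout samples, and shortlist from K490A versus full-length.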